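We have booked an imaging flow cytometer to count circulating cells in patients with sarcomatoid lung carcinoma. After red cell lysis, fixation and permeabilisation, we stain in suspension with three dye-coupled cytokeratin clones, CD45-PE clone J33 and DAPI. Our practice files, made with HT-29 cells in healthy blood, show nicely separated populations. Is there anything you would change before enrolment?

Change the stain first. Sarcomatoid tumours often have sparse keratin, and dye-coupled cocktails may reveal only a tenth of weak expressers while performing beautifully on HT-29.

Build up the signal with unconjugated IgG1 cytokeratin clones followed, after washing, by an Alexa Fluor 488 secondary specific for mouse IgG1. Replace J33 with the IgG2a clone 5B1, because J33 is IgG1 and would make white cells appear keratin-positive. Set gates using a dim line, donor cells and a tube lacking cytokeratin primaries. The gain on your instrument is uncertain, so measure it with known spikes.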